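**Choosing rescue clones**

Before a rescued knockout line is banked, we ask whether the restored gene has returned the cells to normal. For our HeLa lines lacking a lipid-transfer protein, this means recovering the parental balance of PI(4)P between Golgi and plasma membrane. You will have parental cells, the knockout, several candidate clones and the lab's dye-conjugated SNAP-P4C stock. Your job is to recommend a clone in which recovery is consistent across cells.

1. **Plan one staining condition for every line.** This recombinant probe reports Golgi, surface and endosomal PI(4)P together. Borrowing the separate digitonin and saponin preparations used for antibodies would give only a ratio of averages, which can hide a mixture of under-rescued and over-rescued cells.

2. **Set up controls.** Expose separate parental coverslips to 100 nM GSK-A1, PI4KIIIβ-IN-10 or PI-273 for 30 minutes. These should chiefly diminish surface, Golgi, and endosomal plus some Golgi labelling, respectively. They matter because the assay has little quantitative validation. Also photograph live cells with low GFP-P4C expression for comparison after staining. Avoid bright cells, whose lipid is already occupied.

3. **Preserve the membranes.** Pipette on 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde. Allow 20 minutes at room temperature.

4. **Neutralize leftover aldehyde.** Rinse twice, then give 20 minutes in PBS with 50 mM ammonium chloride.

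5. **Chill and label.** On ice, wash in cold buffer made from 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. Replace it with buffer containing 0.5% saponin, 5% BSA and 500 nM probe for 45–60 minutes, still on ice. Avoid substitutions, since we do not know why the probe succeeds where antibodies fail.

6. **Secure the bound probe.** Wash cold three times and apply 2% paraformaldehyde for 10 minutes on ice, followed by 10 on the bench. Quench, rinse and mount.

7. **Score individual cells.** Outline all three compartments using independent markers, so that masks do not depend on lipid levels. Subtract background from the Golgi and surface means, then divide the first by the second.

8. **Choose the clone.** Provided the score responds to the inhibitors, select the candidate closest to parental cells in both median and spread. Use the score only comparatively, because the compartments may stain with different efficiencies.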